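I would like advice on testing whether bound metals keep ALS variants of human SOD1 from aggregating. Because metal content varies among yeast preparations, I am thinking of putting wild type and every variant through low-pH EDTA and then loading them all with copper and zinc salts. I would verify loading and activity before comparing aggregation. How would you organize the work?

Save untreated and metal-free portions of every protein, because your equalizing step changes more than metal content. It removes most free cysteine labeling from wild type, and the same is known for one or more ALS mutants. Loading and activity checks are blind to this, so examine each variant.

Measure occupancy in all three forms, and compare their gel shifts after reaction with fresh 5 kDa maleimide-PEG in SDS. Then test aggregation side by side.

Wherever a reloaded protein stays soluble and its untreated counterpart aggregates, reverse the loading. Use extensive dialysis against pH 3.8 buffer containing 0.1 M sodium acetate and 10 mM EDTA. Establish that the metals have left, measure labeling again, and repeat the very same aggregation test alongside the saved metal-free portion.

Call the resistance a metal effect only if this brings aggregation back, and restrict the claim to modified protein if labeling remains low. For any variant where only the saved portion aggregates, continue with untreated material and publish its occupancy with the results.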